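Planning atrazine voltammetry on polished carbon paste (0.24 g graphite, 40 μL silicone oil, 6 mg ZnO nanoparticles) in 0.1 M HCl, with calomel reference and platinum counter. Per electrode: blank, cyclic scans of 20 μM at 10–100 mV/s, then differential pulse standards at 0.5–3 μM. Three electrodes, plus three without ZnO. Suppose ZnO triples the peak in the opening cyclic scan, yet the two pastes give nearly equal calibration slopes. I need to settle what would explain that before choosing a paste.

My first question is whether the ZnO lasts until the calibration, since it dissolves readily at pH 1. Six milligrams is about 74 μmol and consumes about 150 μmol of acid, while an assumed 10 mL cell holds 1,000 μmol. Only a tiny fraction is exposed, so the acid cannot run out. I'd roughly expect wetted nanoparticles to disappear in seconds to minutes, with partly oil-covered ones lingering, whereas the scans and standards take tens of minutes. Buried particles survive but contribute little.

Could products foul the surface instead? Scanning at 20 μM could deposit a monolayer, but equal slopes would require fouling to cancel a threefold advantage selectively. That is possible, though less likely than dissolution, which needs no scanning. Saturation of adsorption sites fits poorly, as it should shrink the advantage most at high concentration.

I think the acid strips the surface ZnO, so both calibrations effectively measure plain carbon paste. To confirm it, I'd compare first scans on freshly polished electrodes, using them immediately or after an unscanned, atrazine-free acid soak lasting the whole procedure. Loss after soaking alone, restored by exposing fresh paste, would support dissolution over fouling. In 0.1 M HCl I'd choose plain paste. Keeping ZnO requires a near-neutral electrolyte and rechecking the atrazine response there.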